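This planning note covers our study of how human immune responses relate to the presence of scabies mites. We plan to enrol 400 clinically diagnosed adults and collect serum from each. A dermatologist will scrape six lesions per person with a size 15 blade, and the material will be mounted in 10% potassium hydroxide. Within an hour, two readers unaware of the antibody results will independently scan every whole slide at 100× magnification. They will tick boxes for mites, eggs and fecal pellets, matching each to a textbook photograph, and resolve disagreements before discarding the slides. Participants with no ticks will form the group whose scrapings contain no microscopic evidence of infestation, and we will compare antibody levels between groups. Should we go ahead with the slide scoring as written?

Let's start with what a slide with no ticks would mean. Scrapings often miss scabies because most patients carry few mites, but we have defined the group by what the scrapings contain, so that limits our interpretation without making the label wrong. Two blinded readers scanning whole slides should deal with expectation bias and overlooked fields, and 100× is adequate for all three targets.

Both readers could still agree and be wrong if the evidence has changed before they see it. Potassium hydroxide clears keratin and leaves mites and eggs recognisable, but it can disperse or dissolve fecal pellets. Reading within an hour doesn't establish that they survive, and our reference photograph may well show pellets in oil. Anyone whose scrapings held only pellets could therefore end up in the negative group.

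Would that matter if most positive slides also have a mite or egg? It might, because pellet-only samples could come disproportionately from people with few mites, and mite burden may itself relate to the immune response. We could distort the very comparison we want, with no slides left to check.

Mineral oil preserves pellets at almost no extra cost. It doesn't clear keratin, so the material needs spreading thinly, but that seems a reasonable trade for ordinary scrapings.

The photographs raise a related risk. A blade can break mites, and hatched eggs leave collapsed shells. Both are evidence of infestation, yet a reader matching intact specimens could leave every box empty.

So we shouldn't go ahead quite as written. We should collect and mount in mineral oil, and make the scoring sheet explicitly count empty eggshells and identifiable mite fragments. I expect these changes to move some participants into the positive group. I'm fairly confident they will make the grouping more accurate, though much less sure that enough people will move to alter the antibody result.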